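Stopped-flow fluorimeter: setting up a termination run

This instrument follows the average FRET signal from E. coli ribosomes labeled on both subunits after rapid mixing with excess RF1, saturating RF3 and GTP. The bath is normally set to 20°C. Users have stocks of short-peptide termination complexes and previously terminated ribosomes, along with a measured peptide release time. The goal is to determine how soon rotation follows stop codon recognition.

1. Load complexes that retain peptidyl-tRNA. Previously terminated ribosomes skip a slow activation step, so their rotation time plus the release time can be tenfold too short.
2. Acquire for several minutes, with a bleaching control. Very short peptides give waits near 30 s, however much RF3 you add.
3. Equilibrate both syringes, because activation takes under 1 s at 30°C and is very sensitive to drift.
4. Run terminated ribosomes separately. The extra wait in fresh complexes, beyond peptide release, estimates activation for your construct.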